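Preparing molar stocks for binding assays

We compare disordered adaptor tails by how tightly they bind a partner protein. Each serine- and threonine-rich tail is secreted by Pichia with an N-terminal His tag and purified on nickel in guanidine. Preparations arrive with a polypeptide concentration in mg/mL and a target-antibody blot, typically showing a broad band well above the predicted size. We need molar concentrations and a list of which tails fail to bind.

Establish which residues are in the tube before calculating anything. A cleaved tail can still run high because of O-mannosylation, and may fail to bind simply because its binding site is gone.

1. Blot for the tag as well as the target. Tagless pieces can survive denaturing nickel purification, probably through native histidine clusters, although that explanation is unproven.
2. Obtain Edman starts for all major stained bands, and check the far end with a C-terminally tagged version. Full length requires evidence at both ends.
3. Estimate the maximum polypeptide mass as 110 Da times the residues from the observed start to the construct's end. No fixed factor converts gel position into length.
4. Calculate µM as 1,000 × mg/mL divided by polypeptide mass in kDa. A maximum mass gives a minimum molarity. Assuming full length for a half-length chain underestimates molarity about twofold. Separate mixtures first, since they have no single mass.
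5. List a preparation as nonbinding only if the relevant region is present, and note that sugars may obstruct it. Otherwise mark it unresolved.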